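Dear student,

Engineered bacteria can make phosphorylated protein by inserting phosphoserine at a stop codon. In hosts lacking the factor that normally ends the chain there, ordinary amino acids fill in when insertion fails. Dense, cool cultures therefore give plenty of full-length protein, most of it without phosphate.

Cell biologists meet something similar with annexin A2, a surface protein that two proteases clip to almost the same size. Inhibit either enzyme and a blot still shows a fragment, so the inhibited one looks innocent. In both cases the endpoint survives the loss of one process because another supplies it. Now consider your project.

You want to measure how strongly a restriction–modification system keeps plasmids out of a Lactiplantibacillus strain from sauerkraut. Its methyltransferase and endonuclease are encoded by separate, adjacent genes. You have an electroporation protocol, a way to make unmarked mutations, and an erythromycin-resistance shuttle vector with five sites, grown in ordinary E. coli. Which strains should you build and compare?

A sparse plate, like a band on a gel, doesn't identify the enzyme responsible. In Pectobacterium, loss of a methyltransferase can awaken a nuclease that attacks methylated DNA, such as your vector. If that happens in your organism, which is only a suspicion, deleting both genes would replace one barrier with another, and you would call a strong system weak.

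Unlike the second protease, this substitute is summoned by the experiment, so you can avoid summoning it. Inactivate the endonuclease alone, and divide that strain's transformants per microgram by the wild type's. Build the double deletion too, and give all three strains vector from E. coli, the wild type and the double deletion. If the last strain strongly prefers its own DNA, express the methyltransferase while growing its competent cells. Compared with an empty-vector control, this should improve transformation with methylated DNA and leave its own preparation's efficiency unchanged.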